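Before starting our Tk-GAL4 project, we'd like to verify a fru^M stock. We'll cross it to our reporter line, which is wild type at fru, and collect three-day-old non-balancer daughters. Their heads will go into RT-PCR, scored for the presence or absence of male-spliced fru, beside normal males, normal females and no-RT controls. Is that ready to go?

You're using heterozygotes to display a male trait, which can mislead when the extent of conversion depends on the other allele. For unknown reasons, fru^M specifies all the male Tk-GAL4 neurons over fru^4-40, but does so incompletely over wild type. Counting cells in your daughters would thus understate what fru can do.

That error requires a readout that depends on complete masculinization, however, and yours asks only whether a transcript exists. The allele forces male splicing of its own RNA, so it supplies that transcript with a wild-type partner too.

Go ahead with the cross as written. A correct stock should give the male product in the daughters, matching the males, with none in normal females or no-RT reactions.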